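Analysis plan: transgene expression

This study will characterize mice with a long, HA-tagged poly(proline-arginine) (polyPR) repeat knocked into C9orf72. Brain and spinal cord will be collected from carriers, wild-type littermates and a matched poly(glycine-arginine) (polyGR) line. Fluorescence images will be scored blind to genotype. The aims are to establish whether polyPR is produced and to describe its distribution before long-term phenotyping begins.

The usual first move would be to stain for HA and count positive cells as the measure of expression. That could reject a useful model. Heterozygous 400-repeat polyPR knock-ins can express the protein and go on to lose motor neurons, although neither anti-HA nor anti-PR reveals it in sections. This is established for one line at six months, and its cause is open. We will therefore test denatured lysate before making any expression call.

1. Each animal's tissue will be divided before fixation, so that both methods sample the same mice at the same age.

2. The unfixed portion will be homogenized in RIPA buffer containing 2% SDS and inhibitors, sonicated, and centrifuged at 13,000g for 20 minutes at room temperature.

3. Supernatants will enter a Meso Scale Discovery sandwich immunoassay with PR32B3 anti-PR at 2 µg/ml as capture and detection antibody. A positive call requires signal above wild-type background, with polyGR lysate confirming specificity. The assay detects polyPR at three months, but an advantage over staining at equal age has not been demonstrated.

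4. The fixed portion will be stained with anti-HA 3F10 and PR32B3, each at 1:100. Controls will be wild-type sections, polyGR sections for the tag and, if available, tissue with known polyPR aggregates. Any stain whose positive control fails will be corrected before scoring.

5. If both methods are negative, we will examine repeat integrity, assay sensitivity and the transcript. RT-qPCR will use one primer across the exon 1–2 junction and one in the HA tag, normalized to β-actin. Equal transcript levels will not be read as equal protein levels.

6. Specific section signal will be reported with its location, without declaring unstained cells free of polyPR.

7. Positive lysate with negative sections will show that staining misses the protein, without explaining why. In that event we will report expression with unknown localization and proceed to phenotyping.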